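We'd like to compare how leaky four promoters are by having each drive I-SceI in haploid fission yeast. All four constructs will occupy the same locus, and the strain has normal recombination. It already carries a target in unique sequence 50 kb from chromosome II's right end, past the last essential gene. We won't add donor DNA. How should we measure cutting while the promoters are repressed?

Position effects on the promoters needn't concern you, since they share a locus.

Think instead about what must happen between the event and your signal. Whenever a signal needs an additional step, real events that skip it are scored as nothing. In kidney tubule chips, for instance, some compounds kill cells without raising the injury marker KIM-1, possibly because its release also needs a shedding step.

The convenient measure for you would be poor growth, which needs cuts to be lethal. At your site they almost never are. The tip is lost, about 19 kb more is degraded, and a repeat then recombines to give the chromosome a new end. Even a very leaky promoter would appear tight.

Score loss of the tip instead of survival. Insert a marker between the target and the telomere, start from marker-positive cells, and grow each strain repressed for the same number of generations without selecting for it. Plate on repressing medium, replica-plate, and calculate the fraction of colonies lacking the marker. Because leak is your question, take the background from an inactive-enzyme strain. Confirm losses by PCR, as markers near telomeres can be silenced. The fraction should rise with leakiness, but validate it against directly measured cutting in a briefly induced culture before trusting the ranking.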